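Dividing a muscle's evoked response by its average spontaneous blip is meant to count the vesicles that a nerve releases. I've been reading that at hyperexcitable fly synapses the answer comes out low, probably because a blip can itself be several vesicles discharged together.

I also read about cloned environmental DNA. A circle with two inserts and two identical vector backbones can look like an ordinary clone, since short reads can't tell the backbones apart. In each case, what the method accepts as one is really a composite.

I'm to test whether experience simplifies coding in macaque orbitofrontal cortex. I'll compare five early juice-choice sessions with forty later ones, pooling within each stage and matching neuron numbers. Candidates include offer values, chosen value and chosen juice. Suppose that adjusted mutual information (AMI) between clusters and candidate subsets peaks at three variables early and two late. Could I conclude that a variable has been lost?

My possible composite is a cluster, with correlated variables standing in for the vesicles or inserts. It's a shared pattern of error, with no shared mechanism. Session-to-session shifts in preference probably help clusters merge, and my late pool has more opportunity for them. Both counts may be low, and I suspect the late one more. I could credit learning with an effect of pooling.

So I couldn't conclude that. The AMI maximum tends to be conservative, and a variable that it omits may still be encoded. I'll count separately at each stage by regression, continuing while each new variable explains at least another 5% of responses, and use AMI to compare the best subsets at matching sizes. I'll also simulate an unchanged set of variables under each stage's noise and session variability, to see whether that alone produces the drop.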